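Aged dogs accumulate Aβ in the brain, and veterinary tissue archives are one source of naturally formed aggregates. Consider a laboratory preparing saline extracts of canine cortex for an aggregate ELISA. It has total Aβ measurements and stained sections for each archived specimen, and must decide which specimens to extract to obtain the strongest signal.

Choose by plaque compactness and centrifugal force together, since total Aβ can mislead. Homogenisation appears to break diffuse plaques into fragments that stay suspended at 16,000 g, whereas dense cores pellet. Loose deposits can therefore yield the strongest signal from tissue with less Aβ and fewer small oligomers. At 100,000 g the fragments sediment, and the ranking can reverse. This expectation rests on limited mouse evidence, so assay each canine extract after both spins and select on the fraction you will actually use.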